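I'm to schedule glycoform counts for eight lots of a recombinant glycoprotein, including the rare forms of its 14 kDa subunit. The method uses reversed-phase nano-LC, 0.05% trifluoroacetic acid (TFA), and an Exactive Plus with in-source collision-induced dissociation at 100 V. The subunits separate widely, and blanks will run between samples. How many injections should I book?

Carryover is the obvious concern, but the blanks will reveal it. What bothers me is that we trust a cleaning step because its dial is at maximum. A setting doesn't say how much energy reaches the target, and whatever survives will return in every replicate.

Here TFA clings to the protein, and even 100 V can leave adducts at about 30%. They would weaken rare glycoforms and mimic others, giving me reproducibly wrong counts.

All Ion Fragmentation (AIF) at its minimum, 10 eV, leaves roughly 3%, probably because the collision cell transfers energy better. Halving TFA or blending in difluoroacetic acid (DFA) won't clear adducts. With separation to spare, I'll replace TFA entirely with 0.05% DFA and use AIF, which should nearly eliminate them. The evidence comes from one protein, so I'll book triplicate pilot runs with and without AIF, checking adducts and sialic acid loss. Then I'll book 24 sample injections, plus blanks, under the chosen conditions.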